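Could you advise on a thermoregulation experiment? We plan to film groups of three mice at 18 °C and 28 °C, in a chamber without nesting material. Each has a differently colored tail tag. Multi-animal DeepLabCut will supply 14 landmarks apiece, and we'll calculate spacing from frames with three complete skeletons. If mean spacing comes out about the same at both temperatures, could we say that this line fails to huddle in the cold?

Look at how a frame qualifies for your average. It has to be fully tracked, and the chance of that depends on the very distance you're measuring. When bodies pile together, software that assembles each one from loose detections leaves points out, probably because their ownership becomes unclear. Keeping only complete records then selects for bodies that are apart.

Your cold mice could spend most of the session in a heap, while your average describes their occasional walks. Spacing would be overestimated most where huddling is greatest, and normal mice could look defective. Similar means wouldn't establish your claim. See how many frames are rejected at each temperature, and watch some of them.

I wouldn't try to label your way out, as extra frames barely reduce these losses. Since your mice are tagged and have nowhere to go out of view, use a single-animal project with separate parts for each individual. It returns every point, and can yield more correct ones during contact.

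Set `multianimal=False` and define 42 parts along the lines of `green_left_ear`. Label all three mice, with plenty of huddles, adding roughly 200 frames a round until held-out performance plateaus. Skeletons will now be complete whether or not they're right, so test against hand-labeled huddles and open scenes, dividing correct points by all the points you labeled. Screen for jumps and implausible body lengths, and then calculate spacing with the huddles included.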